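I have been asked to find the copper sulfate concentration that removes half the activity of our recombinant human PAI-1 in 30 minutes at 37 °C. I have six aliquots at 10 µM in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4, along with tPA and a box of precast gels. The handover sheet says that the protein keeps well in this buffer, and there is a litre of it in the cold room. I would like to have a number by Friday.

A copper midpoint for PAI-1 depends strongly on the ammonium sulfate around the protein. The salt that preserves activity also suppresses inactivation by copper, so I should expect a midpoint near 150 µM at 100 mM salt, but above 1000 µM at 250 mM. If I used that litre of buffer for everything, my series would probably never reach half activity. I will keep it for holding the protein cold and lower the salt just before the challenge.

1. I will prepare copper solutions in 17 mM MOPS to give final concentrations of 0, 5, 15, 50, 150, 400 and 1000 µM. Copper can pull the pH down by about 0.2 units, so I will adjust them beforehand to give pH 7.4 at 37 °C.
2. I will mix 30 µL of each with 20 µL of stock. That gives 4 µM PAI-1 in 50 mM MOPS and 100 mM ammonium sulfate.
3. I will run a parallel series kept at 250 mM salt, with its own blank, to see the suppression in my preparation.
4. After exactly 30 minutes at 37 °C, I will add equimolar tPA and quantify the complex by non-reducing SDS-PAGE.
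5. I will subtract background and divide each band by the copper-free control incubated in the same buffer. That control will lose about a quarter of its activity as PAI-1 turns latent, so a fresh sample would be the wrong reference.
6. I will plot the fraction against log copper concentration, interpolate at 0.5 and repeat around that dose after a full cold hold.

The expected midpoints rest on little replication, and I still need to verify that dilution restores sensitivity. If my curve is flat, I will check the final salt before adding more copper. Friday's number will go out with its salt concentration, protein concentration, time and temperature.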